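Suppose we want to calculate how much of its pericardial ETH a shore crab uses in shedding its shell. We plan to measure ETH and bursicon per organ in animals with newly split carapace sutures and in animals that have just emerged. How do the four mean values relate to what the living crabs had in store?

An assay sees only the tissue that reaches the tube. Let p be the recovered fraction of the regions beside the branchiocardiac veins, and q that of the remainder. If those regions hold shares f of the ETH and g of the bursicon, a simple model gives:

Measured ETH = true ETH × [fp + (1 − f)q]

Measured bursicon = true bursicon × [gp + (1 − g)q]

Dividing cancels the brackets only when f = g or p = q. But ETH is concentrated by the veins and bursicon is widespread, so f exceeds g. Those regions are also hard to retrieve around the molt, so p may fall below q. This probably explains why incomplete organs can yield so little ETH.

To estimate f and g, divide one intact organ from each of three to five intermolt crabs, assay both peptides, and check the sums against the whole partner organs.

Both brackets equal one when p = q = 1. Therefore, score anatomy before extraction, and calculate depletion as 1 − (ETH after ÷ ETH before) only from verifiably complete organs at both stages. Otherwise, state only what was recovered.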